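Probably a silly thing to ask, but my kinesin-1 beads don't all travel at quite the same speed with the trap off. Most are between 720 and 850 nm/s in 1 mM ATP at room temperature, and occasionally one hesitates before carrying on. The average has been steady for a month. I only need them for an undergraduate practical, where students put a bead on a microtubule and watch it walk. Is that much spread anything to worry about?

No, that's normal. Speeds of 720 to 850 nm/s are just what healthy kinesin-1 gives under those conditions. Stepping is random, so short runs naturally differ in speed, and brief hesitations happen when a motor meets an obstacle or the bead brushes the surface. A month of steady averages says your prep is holding up well.

For the practical, use a fresh ATP aliquot, keep the motor beads on ice and try one slide beforehand. Speeds may creep up as the room warms. If students time several beads each, the spread makes a nice lesson in how single molecules behave.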